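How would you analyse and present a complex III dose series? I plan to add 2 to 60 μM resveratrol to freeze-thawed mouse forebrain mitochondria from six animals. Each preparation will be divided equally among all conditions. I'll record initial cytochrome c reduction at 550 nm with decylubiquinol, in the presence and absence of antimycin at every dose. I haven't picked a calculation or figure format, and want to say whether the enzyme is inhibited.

Many would start with protein normalisation, but equal portions of each preparation already take care of loading within your comparisons.

The choice matters for another reason: your enzyme is recognised only by the gap between two readings, and your additive has redox chemistry of its own. Anything that takes from the same substrate pool can contribute unequally to the active and arrested reactions. If it contributes more to the arrested one, the gap narrows just as it would with a true inhibitor.

Toward the top of your range, resveratrol may do this, probably by providing electrons with another path to cytochrome c. The evidence is limited, so don't assume a particular threshold. The customary bar chart of percentage activity would hide a rising antimycin rate, and readers would see only inhibition.

Call the total rate T and the antimycin rate B, and calculate S = T − B for each animal and dose. Subtract that animal's vehicle values to get the three changes, with confidence intervals across the six animals. Then plot T, B and S together in your main figure, in the same absolute units.

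If T declines and B is flat, inhibition is supported. If B climbs and T is convincingly flat, suspect interference. If they converge from both sides, you may have both. Whenever B climbs, report that explicitly, and get an independent measure such as oxygen consumption before assigning the fall in S to complex III.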